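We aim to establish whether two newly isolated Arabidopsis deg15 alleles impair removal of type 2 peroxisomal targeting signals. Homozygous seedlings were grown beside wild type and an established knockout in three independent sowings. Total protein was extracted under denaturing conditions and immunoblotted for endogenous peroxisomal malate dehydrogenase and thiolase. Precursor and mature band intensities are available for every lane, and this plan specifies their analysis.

For each protein, we will calculate the processed fraction as mature signal divided by the sum of mature and precursor signals. Each allele will be compared with wild type and the knockout, treating sowings as replicates. A reduced fraction will indicate impaired processing.

Malate dehydrogenase will be accepted at face value alongside thiolase. It misleads when its precursor is digested in vitro, where nonspecific proteases readily generate the mature form. Our bands record cleavage within the plant, which requires DEG15, so no additional specificity assay is planned.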